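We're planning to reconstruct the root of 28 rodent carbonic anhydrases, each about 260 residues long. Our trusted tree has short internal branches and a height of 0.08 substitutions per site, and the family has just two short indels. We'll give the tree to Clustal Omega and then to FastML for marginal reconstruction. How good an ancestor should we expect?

You're counting on a generally helpful input to help at one specific node, which sometimes backfires. For reasons nobody has pinned down, a correct guide tree can worsen Clustal Omega's root while improving younger ancestors.

That behaviour belongs to hard alignments, though: simulated families around one substitution per site deep, with frequent indels. Yours has less than a tenth of that divergence and hardly any gaps to misplace. In this range, aligners usually perform much alike.

Expect a well-recovered root, with perhaps a few ambiguous residues where the early lineages differ. Keep your tree in both steps and run the analysis as written.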